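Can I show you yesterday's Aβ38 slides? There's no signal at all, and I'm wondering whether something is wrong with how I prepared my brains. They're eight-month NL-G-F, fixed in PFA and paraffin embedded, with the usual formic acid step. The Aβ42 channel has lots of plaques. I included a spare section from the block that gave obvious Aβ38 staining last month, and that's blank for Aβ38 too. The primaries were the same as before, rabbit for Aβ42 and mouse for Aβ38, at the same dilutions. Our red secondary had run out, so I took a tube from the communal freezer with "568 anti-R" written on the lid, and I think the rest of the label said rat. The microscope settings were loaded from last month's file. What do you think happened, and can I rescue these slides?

You almost certainly used an anti-rat secondary, which would miss your mouse primary. The blank positive control and good Aβ42 staining suggest that your brains are fine, and the slides should be rescuable.

1. Check the full label, then get an anti-mouse 568, ideally cross-adsorbed against rabbit.
2. Soak the coverslips off in PBS in the dark, removing any sealant first and letting them slide off unforced.
3. Wash three times, block for 30 minutes, and apply the secondary at about 1:500 for one to two hours at room temperature.
4. Wash, remount and image with last month's settings.

Try the control section first. If it stays faint, reapply the Aβ38 primary overnight and repeat the secondary, without more formic acid. If it's still blank, stain fresh sections with a new primary aliquot.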